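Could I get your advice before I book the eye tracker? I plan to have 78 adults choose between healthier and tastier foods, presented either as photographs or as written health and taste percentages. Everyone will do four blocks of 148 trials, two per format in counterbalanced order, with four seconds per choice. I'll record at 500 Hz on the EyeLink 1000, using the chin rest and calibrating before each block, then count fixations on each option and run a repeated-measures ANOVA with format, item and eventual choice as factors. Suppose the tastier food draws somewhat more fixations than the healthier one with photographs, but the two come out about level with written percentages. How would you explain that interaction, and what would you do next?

Let's walk through what touches the measurement. The chin rest and calibration steady the signal, while counterbalancing spreads fatigue across formats. Photographs also change screen brightness and hence pupil size, which can shift estimated gaze, but typically by a degree or less. That should hardly move fixations between well-separated options.

Next, we count fixations, and reading produces different fixation lengths from picture viewing. That affects both options within a format, though. To erase the interaction in looking time, healthier photographs would need consistently longer fixations, enough to offset their lower count. Counts and total dwell usually track closely in short choices, so we should expect the same pattern.

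Finally, the pictures carry colour and contrast as well as food identity. Those could contribute if the tastier set is systematically more striking, which we can check from the images.

Our likeliest reading is that photographs make tastiness immediately apparent and draw gaze towards it, whereas percentages look alike and must be read for both options, evening out attention. I would book the tracker. Next, we would confirm the pattern in dwell time, check that it holds whichever food is chosen, and test whether gaze bias predicts tastier choices. Manipulating exposure time would then test whether looking drives choosing.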